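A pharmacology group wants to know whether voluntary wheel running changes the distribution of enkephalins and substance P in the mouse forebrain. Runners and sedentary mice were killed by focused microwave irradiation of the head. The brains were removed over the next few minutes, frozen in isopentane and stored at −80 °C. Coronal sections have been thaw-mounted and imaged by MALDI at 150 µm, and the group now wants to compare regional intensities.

A peptide image records what survives until measurement, which depends on how long the tissue's peptidases have been able to work. The right preparation follows from this.

1. Let P₀ be the amount of a peptide in a region at death. In a simple first-order model, the amount left is P = P₀ × exp(−kt), where k is the local cleavage rate and t is the time spent unfrozen and moist.

2. The measured intensity is I = s × P, where s describes extraction and ionization. A weak signal can therefore mean little peptide, poor sensitivity or fast cleavage. Since k varies among regions, cleavage can change the pattern as well as the brightness.

3. Snap-freezing shortens t but cannot make it zero. Enzymes work during dissection and probably resume at thaw-mounting, so labile peptides can lose half or more of their signal despite quick handling.

4. The remaining option is to bring k close to zero by denaturing the enzymes. After ordinary decapitation, this means starting to heat the fresh brain in a 95 °C conductive stabilizer within one minute, and freezing it afterward.

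5. These mice, however, were killed by focused microwave irradiation, which heats the brain and inactivates its peptidases inside the skull. With k already near zero, exp(−kt) stays near one throughout dissection and mounting, leaving I ≈ s × P₀.

Freezing in isopentane was therefore the right next step, and a second heating would have added nothing.

The analysis can proceed normally. Divide each spectrum by its root-mean-square intensity, which is the square root of the mean of its squared intensities. Outline the regions at matched anatomical levels, average each peptide's normalized signal per region and mouse, and compare runners with sedentary mice using the animal as the replicate. Report the differences as relative intensities, because s has not been calibrated.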